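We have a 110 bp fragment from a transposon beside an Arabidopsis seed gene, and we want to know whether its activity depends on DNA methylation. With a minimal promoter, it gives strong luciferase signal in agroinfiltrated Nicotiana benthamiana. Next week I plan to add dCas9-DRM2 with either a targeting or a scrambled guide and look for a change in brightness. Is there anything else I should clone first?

Yes, clone dCas9 fused to the human TET1 catalytic domain, along with a catalytically dead copy. Your strong signal may come from a fragment the leaf has already methylated. DRM2 could then show nothing even if methylation is essential.

Prepare one central and two terminal guides, and keep them separate because editing appears to be local. Pair each, and the scrambled guide, with active TET1, dead TET1 and dCas9 alone. Keep active and dead DRM2 in case the fragment stays unmethylated. The bare minimal promoter and a methylation-independent element should serve as unresponsive controls.

Within leaves, calculate R by dividing active TET1's targeting/scrambled ratio by dead TET1's, then test log R against zero across plants. R below one indicates that methylation supports activity, and R above one indicates repression. Similar changes with the inactive proteins suggest binding effects.

Support for this precaution is limited and indirect, so bisulfite sequence scrambled and targeted samples. Trust a null only if methylation moved. If the baseline is saturated, move methylation-adding experiments to budding yeast, which has none of its own.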